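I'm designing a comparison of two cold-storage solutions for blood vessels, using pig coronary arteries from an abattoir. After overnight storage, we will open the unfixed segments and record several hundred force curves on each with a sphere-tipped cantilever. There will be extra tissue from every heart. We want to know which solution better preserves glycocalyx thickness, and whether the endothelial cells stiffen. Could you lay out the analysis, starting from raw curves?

I'd hold off on segment averages. Mouse aorta can be a mosaic of covered sites, which fit long and soft, and depleted sites, which fit short and around five times stiffer. Averaged together, they make missing coat look like thinner coat on stiffer cells. My bet is that the short length is mostly the cell firming up with depth, though I wouldn't rule out a little collapsed coat. I suspect your arteries could be patchy too, so here is how to look.

1. Fit F = (16/9)E√R δ^(3/2), where F is force, R is probe radius and δ is indentation. A fit near contact gives the shallow modulus E, and one near peak load gives the deep modulus and its contact position Z₀.

2. Use the deep fit to calculate separation, h = Z₀ − Z + d + δ, with d the deflection and piezo position Z increasing toward the tissue.

3. Fit F = 50k_BT R N^(3/2) L exp(−2πh/L) within 0.2 < h/L < 0.9 for length L and grafting density N. The term k_BT is thermal energy.

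4. Plot log deep modulus against log L. This is the step that matters most. If you get one long, soft cluster, go ahead and pool.

5. If you get two, digest extra tissue from the same heart for 2 h in 5 U/ml hyaluronidase. Look for curves migrating to the short, stiff cluster while the centers stay nearly fixed. Without that result, stain for glycocalyx before calling anything depleted.

6. If the clusters do follow coat loss, my first try would be a two-component Gaussian mixture on those two log values. Keep the best of 1000 random starts, each of up to 500 iterations, and give every curve to its more probable component.

7. For cell stiffness, you might start with the deep modulus at covered sites and the shallow modulus at depleted ones.

With two confirmed clusters, judge the solutions on how much surface stays covered and, separately, on L and N within that covered surface.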